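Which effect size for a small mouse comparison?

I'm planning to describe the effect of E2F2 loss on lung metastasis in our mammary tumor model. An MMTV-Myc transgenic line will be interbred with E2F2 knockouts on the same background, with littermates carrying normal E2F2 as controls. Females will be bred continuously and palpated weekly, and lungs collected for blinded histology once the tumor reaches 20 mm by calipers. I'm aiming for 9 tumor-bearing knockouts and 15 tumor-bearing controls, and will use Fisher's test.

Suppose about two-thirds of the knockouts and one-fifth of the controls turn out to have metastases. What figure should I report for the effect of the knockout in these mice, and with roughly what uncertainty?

I make the counts 6 of 9 knockouts and 3 of 15 controls. Could the difference be peculiar to this Myc line? Its insertion site and expression level might influence how much E2F2 matters, but both groups share the transgene and background. That limits generalization to other models without biasing the comparison in these mice.

I also wonder about collecting at a fixed tumor size. If knockout tumors grow more slowly, they have longer to seed the lungs. Time alone would need to be roughly five times longer to explain this gap under a constant seeding rate, which seems unlikely. I would report time from palpation to collection alongside the result, and describe the outcome as metastasis at the 20 mm endpoint.

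I would report a risk ratio of about 3.3, with a 95% confidence interval of roughly 1.1 to 10, together with the raw counts. The absolute increase is 47 percentage points, with an interval of roughly 7 to 72, and the two-sided Fisher's p is about 0.04. The odds ratio is 8, but it should not be read as eight times the risk. The data would support an increase whose size remains quite uncertain.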